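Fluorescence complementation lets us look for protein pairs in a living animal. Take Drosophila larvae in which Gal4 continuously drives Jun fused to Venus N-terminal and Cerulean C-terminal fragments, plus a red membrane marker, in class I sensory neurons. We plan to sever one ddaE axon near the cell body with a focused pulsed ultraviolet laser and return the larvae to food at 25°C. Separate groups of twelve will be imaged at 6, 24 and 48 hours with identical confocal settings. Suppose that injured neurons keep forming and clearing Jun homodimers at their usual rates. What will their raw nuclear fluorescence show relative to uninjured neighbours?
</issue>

I'll follow the signal from its source. Gal4 drives both fusions, Jun pairing brings the fragments together, the chromophore matures, and the complex accumulates in the nucleus until it is cleared. Complementation is essentially irreversible, so brightness reflects accumulated complexes and would report dimer separation poorly. Here, though, formation and clearance are both unchanged, so the pool should be the same as in an uninjured cell.

Could the laser bleach that pool? The cut is near the soma, but the pulse is focused on the axon, and exposure falls steeply away from that spot. To lower the six-hour reading by 20%, it would have to bleach at least a fifth of the nuclear pool, and more if there is appreciable replacement. That seems unlikely with a clean cut that spares the cell body. Continued synthesis would further erase any small deficit by 24 and 48 hours, and using separate groups avoids cumulative bleaching from imaging. Images taken just before and after cutting in a few extra larvae would reveal any such loss.

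Where else could the signal go? Some could leak from the cut or be stranded in the distal axon, but Jun is predominantly nuclear and the membrane reseals, so little should be lost. The same amount could also be diluted in a swollen nucleus. A 20% fall in concentration would require 25% more volume, and I have no particular reason to expect that to persist in healthy, regenerating cells. Integrated nuclear intensity would distinguish it from real loss.

I expect raw nuclear fluorescence in injured ddaE neurons to stay about equal to that of uninjured ddaE neurons in neighbouring segments, giving a ratio near one at 6, 24 and 48 hours. Absolute brightness may drift as the larvae grow and the reporter accumulates, but both should drift together, without a sustained injury-specific decline.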